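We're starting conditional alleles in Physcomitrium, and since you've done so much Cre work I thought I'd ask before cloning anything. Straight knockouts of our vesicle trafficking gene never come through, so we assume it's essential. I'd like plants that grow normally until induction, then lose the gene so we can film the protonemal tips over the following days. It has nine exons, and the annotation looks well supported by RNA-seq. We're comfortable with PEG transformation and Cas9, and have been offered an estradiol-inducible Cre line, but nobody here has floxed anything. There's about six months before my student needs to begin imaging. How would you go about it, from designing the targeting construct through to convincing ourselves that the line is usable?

I'd flox the native locus directly in the Cre line, using Cas9 and a marker-free donor. Moss is haploid, so six months is feasible. First test that line for leakiness and estradiol-induced tip defects, and ask about leftover lox sites.

- Flank early essential exons whose removal shifts the frame. Place both loxP sites in the same orientation, in roomy introns, at least 50 bp from splice junctions. In a very short intron, loxP may weaken the gene even with the splice signals intact. If your early introns are tiny, try the first site just upstream of the start codon, oriented to add no ATG. Tolerance varies between genes and organisms, so check uninduced expression against the parent.
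- Use 0.8 to 1 kb arms and one guide per insertion, with both targets destroyed in the donor. Cotransform about 15 µg each of circular donor and Cas9/guide plasmid, selecting transiently for a week.
- Screen about 100 regenerants from outside the arms and sequence both sites, since many will carry only one.
- Keep two or three lines with normal growth and splicing. Check copy number and Cas9 loss, and confirm haploidy by flow cytometry because PEG fuses protoplasts.
- Induce young protonemata with 1 µM β-estradiol alongside solvent and Cre-only controls. Follow excision by PCR from 12 to 72 hours, then confirm rescue with a cDNA.

Allow one month for cloning, three for lines and two for validation. Expect mosaic excision and lingering protein, so film for a week, ideally with an excision reporter or a fluorescent tag on your protein. Build an inducible artificial microRNA line in parallel in case excision is poor.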